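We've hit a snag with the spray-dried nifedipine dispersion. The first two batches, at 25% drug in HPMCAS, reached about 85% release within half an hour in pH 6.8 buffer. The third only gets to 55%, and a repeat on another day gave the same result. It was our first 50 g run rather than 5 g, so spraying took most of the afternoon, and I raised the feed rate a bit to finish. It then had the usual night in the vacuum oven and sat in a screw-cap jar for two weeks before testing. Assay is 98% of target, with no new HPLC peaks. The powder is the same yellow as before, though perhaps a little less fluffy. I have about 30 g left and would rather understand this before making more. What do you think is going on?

My best bet is that the third batch dried less completely, letting nifedipine separate from the polymer and partly crystallise. Faster feeding lowers the outlet temperature, and the powder then spent hours warm and damp in the collector. Moisture entering the jar could have continued the process, all invisible to HPLC.

Next likeliest are larger, denser particles that simply dissolve more slowly, which fits the lower fluffiness. Drug could also have precipitated in the feed if solvent evaporated during the afternoon.

Compare good and bad batches by polarised light microscopy and a slow XRPD scan, adding DSC for phase separation and TGA for volatiles. Then gently grind and sieve 200 mg and run dissolution for two hours alongside untreated powder. If grinding restores release and there are no crystals, mill the rest and use finer atomisation next time. Birefringence, diffraction peaks or a persistently low plateau point to respraying, which your clean HPLC supports. Redissolve it fully, protected from light.

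For the next run, restore the original feed rate and outlet temperature, keep the feed covered, and empty the collector into thin layers in the vacuum oven every 30 to 60 minutes. Test immediately after drying and after two weeks sealed with desiccant, to separate processing from storage. If crystals still appear, drop to 20% drug.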